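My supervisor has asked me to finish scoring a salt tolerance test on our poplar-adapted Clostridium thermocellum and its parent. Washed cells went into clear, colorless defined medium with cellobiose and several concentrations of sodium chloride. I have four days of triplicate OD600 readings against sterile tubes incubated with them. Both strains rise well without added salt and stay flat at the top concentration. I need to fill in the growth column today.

Can I trust those flat lines? I would hesitate if the tubes held poplar hydrolysate, which both parent and adapted cells can lighten enough to mask growth or push OD600 negative. Then I would need each culture's own supernatant as its blank, or an independent biomass measurement.

These washed cells are in colorless medium, though, so there is no tint to lose. The sterile tubes are suitable blanks. I will score rises beyond replicate noise as growth and enter "no detectable growth within four days" for both strains at the top concentration.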